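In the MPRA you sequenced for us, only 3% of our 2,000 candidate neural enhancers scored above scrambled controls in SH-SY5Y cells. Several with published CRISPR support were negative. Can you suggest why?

My best bet is cell context, since undifferentiated SH-SY5Y cells lack many factors that drive neuronal enhancers. I can't see your run data here, but 3% is plausible for candidates chosen from brain tissue. I'd consider these causes in order.

1. The cells may be wrong. Check whether the negatives are accessible in SH-SY5Y ATAC-seq data and which cells the CRISPR studies used. If they are closed, try differentiated cells or iPSC-derived neurons.

2. The assay may be insensitive. Weak positive controls, fewer than about 10 barcodes per element or replicate activity correlations below about 0.8 point to this. Transfect more cells and use more RNA. Also check whether a few active scrambles inflate your threshold.

3. The fragments may be incomplete. A 200 bp oligo can miss essential sites, so tile the region or use 500 to 1,000 bp.

4. The elements may need their own promoter or chromatin, since CRISPR tests necessity while MPRA tests sufficiency. Try the native promoter or lentiviral delivery.

After checking the existing data, test six CRISPR-supported negatives by luciferase, comparing short and long fragments on minimal and native promoters. If all stay silent, CRISPRi in your cells will show whether they function there before you pay for another library.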